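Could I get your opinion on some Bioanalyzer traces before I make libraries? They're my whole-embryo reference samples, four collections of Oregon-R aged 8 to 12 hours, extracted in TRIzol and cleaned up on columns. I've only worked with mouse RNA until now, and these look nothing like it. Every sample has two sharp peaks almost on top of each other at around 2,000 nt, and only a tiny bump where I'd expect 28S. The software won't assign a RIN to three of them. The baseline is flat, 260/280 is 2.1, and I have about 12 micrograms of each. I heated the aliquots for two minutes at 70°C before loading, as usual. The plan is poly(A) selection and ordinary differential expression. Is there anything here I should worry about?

No, that is what good Drosophila RNA looks like. Fly 28S rRNA is naturally cut into two pieces held together by base pairing. Heating separates them, and both run close to 18S, giving your doublet and almost no 28S peak. The RIN algorithm expects a mammalian pattern, so ignore the scores, including the one it assigned. Sharp peaks and a flat baseline are the evidence that matters, since degradation would give a smear towards smaller sizes.

I'd go ahead as follows:

1. Treat with DNase if you didn't on the columns.
2. Quantify by Qubit and use the same input for all four. Around 500 ng to 1 µg suits most stranded poly(A) kits.
3. Use the fragmentation time for intact RNA. The break is in the rRNA and has no bearing on poly(A) selection.
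4. Tell the facility that this is insect RNA, so they don't reject it on RIN. If they want reassurance, an unheated aliquot should show much of the 28S peak restored.

Freeze the remainder in aliquots at -80°C, and keep one of these traces as your standard for future fly preps.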